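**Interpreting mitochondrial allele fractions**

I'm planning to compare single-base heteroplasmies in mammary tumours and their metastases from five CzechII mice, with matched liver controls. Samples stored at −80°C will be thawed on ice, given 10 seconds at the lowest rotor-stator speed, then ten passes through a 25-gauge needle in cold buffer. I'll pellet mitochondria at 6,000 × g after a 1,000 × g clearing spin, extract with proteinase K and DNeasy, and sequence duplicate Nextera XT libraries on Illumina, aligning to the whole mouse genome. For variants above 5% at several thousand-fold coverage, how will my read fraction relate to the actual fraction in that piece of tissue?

I'll start with what the handling might select for. Freezing, thawing and shearing will rupture some mitochondria, whose DNA may stay in the supernatant, while the clearing spin will remove others trapped in debris. That costs yield, but none of these steps recognises a single base. Bias would need the variant to sit in cells or organelles that are recovered differently. Gentle homogenisation could favour soft tumour over fibrous stroma, but turning a true 20% into 30% requires about 1.7-fold preferential recovery of mutant genomes. With frozen cells already fragile and tumour probably supplying most of the mitochondrial DNA, I'd expect a smaller shift.

Could the preparation create variants? Needle shear, proteinase K and silica mainly affect fragment length and recovery. Oxidation and library PCR introduce scattered errors, usually well below 1% per site, and Nextera's insertion preferences mostly affect coverage. These are unlikely to produce a 5% call in both libraries.

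Then I wonder about nuclear copies of mitochondrial sequence, since broken nuclei will contaminate the pellet. With hundreds of mitochondrial genomes per cell before enrichment, their reads should generally contribute under 1%. Alignment matters more locally: CzechII differs from the reference strain, and the reference carries a nearly identical mitochondrial segment on chromosome 1, which can divert reads or lower mapping quality. A new substitution usually mismatches both locations equally, however, so depth suffers more than allele fraction. I'd recheck calls in such regions against a CzechII mitochondrial consensus built from the livers.

I therefore expect your read fraction to track the actual fraction approximately one to one, usually within a few percentage points. At 3,000 independent reads, sampling error is roughly 0.4 points at 5% and 0.9 points at 50%. This is the fraction among all mitochondrial genomes in that piece, including stroma, so tumour purity matters when comparing a primary with its metastases.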